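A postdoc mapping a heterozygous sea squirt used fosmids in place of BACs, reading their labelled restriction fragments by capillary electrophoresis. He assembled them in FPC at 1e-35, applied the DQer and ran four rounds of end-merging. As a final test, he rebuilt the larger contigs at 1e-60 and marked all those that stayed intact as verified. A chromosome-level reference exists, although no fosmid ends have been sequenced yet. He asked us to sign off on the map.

Staying intact does not verify a contig. False joins with strong band sharing can enter the initial build, outlast the DQer's stricter retries, and usually survive 1e-60 as well. The warning they tend to leave is a large share of questionable (Q) clones.

He should sort contigs by Q count divided by clone count, ignoring tiny ones with a single Q. Those above about 20%, or twice the map average, go first, followed by any marker conflicts, some late merges and random low-Q controls.

Next he should end-sequence clones along each, mask repeats, and retain unambiguous, consistently oriented pairs within about twice the mean fosmid insert length. Two chromosomes with at least two clones apiece indicate a chimera, and distant clusters within a chromosome also need attention. Solitary outliers should be dropped, while allelic clones at one interval can stay. He should split only where anchors demand it, then check that each piece has one location.

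The threshold comes from limited BAC evidence, with mixed results across labs. He must compare confirmation rates against his controls to see whether it suits fosmids.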